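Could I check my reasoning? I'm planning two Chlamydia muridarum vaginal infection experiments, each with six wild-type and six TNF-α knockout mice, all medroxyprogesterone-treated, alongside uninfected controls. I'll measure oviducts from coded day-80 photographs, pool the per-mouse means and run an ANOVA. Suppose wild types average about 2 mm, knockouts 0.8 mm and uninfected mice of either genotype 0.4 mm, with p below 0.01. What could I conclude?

The obvious reading is that TNF-α drives much of the oviduct dilation after infection. Wild types sit 1.6 mm above the uninfected baseline and knockouts only 0.4 mm above it, so about three quarters of the excess is gone. The matching uninfected values rule out a simple difference in anatomy.

Could pooling the two experiments have manufactured that? It could if one genotype came mostly from a more severe run, but you have six of each in both. A run that is generally worse raises both groups and adds scatter, without creating a gap between them.

Could one run be carrying the whole effect, then? The knockouts average 0.8 mm and can hardly fall below 0.4, so they can't be much above 1.2 mm in either run. For the gap to vanish in one, its wild types would have to be that low too, with the others at roughly 2.8 mm or more. That would mean one run produced little disease to prevent while the other showed a very large effect. It would be obvious when you plotted the mice, and including experiment as a factor in the ANOVA is easy.

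So the first reading holds. Provided your p value is for the comparison of infected wild types with infected knockouts, you can conclude that TNF-α contributes substantially to chronic oviduct dilation in this model, with knockouts developing much milder disease by day 80.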